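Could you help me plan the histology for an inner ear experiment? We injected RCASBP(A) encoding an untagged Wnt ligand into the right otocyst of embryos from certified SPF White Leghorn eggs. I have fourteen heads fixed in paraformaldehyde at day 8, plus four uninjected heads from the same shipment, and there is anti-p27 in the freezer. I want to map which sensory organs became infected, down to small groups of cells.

The usual approach is to stain for p27 and trust it if the uninjected heads and left ears are blank. That can overestimate infection, because SPF embryos commonly make Gag from endogenous proviruses, sometimes in clone-like patches. Expression varies among flockmates and within a head, so neither control clears an injected ear.

Map the envelope instead, since your vector is subgroup A and the endogenous loci are subgroup E.

1. Incubate cryosections overnight at 4°C with chicken antiserum specific to subgroup A, starting at 1:5000. Detect it with fluorescent anti-chicken IgY.
2. Titrate on known infected and uninjected tissue, because support for this antiserum is limited and unpublished. Include a secondary-only slide to reveal the embryo's own IgY.
3. Stain every fifth section of your uninjected heads for p27. Any positive patch is your best specificity control and should be envelope-negative on the neighboring section.
4. Score each sensory organ from envelope signal, and check Wnt expression separately.

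If you cannot obtain antiserum, use in situ hybridization against the subgroup A-specific regions of gp85.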